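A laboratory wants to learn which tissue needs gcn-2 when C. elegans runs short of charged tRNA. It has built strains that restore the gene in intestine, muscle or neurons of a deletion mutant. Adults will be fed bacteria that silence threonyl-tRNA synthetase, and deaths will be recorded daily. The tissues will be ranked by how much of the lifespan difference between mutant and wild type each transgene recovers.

Rescue equals (T − M) / (W − M), where T, M and W are the mean lifespans of treated transgenic, mutant and wild-type worms. The ranking therefore depends on a sizable denominator.

Consider a simple model in which knockdown k removes D(k) days from a shared baseline L, and the protective pathway returns P(k) days. Then M = L − D(k) and W = L − D(k) + P(k), so W − M = P(k).

Without knockdown, there is nothing to buffer and P is zero. When the essential enzyme is nearly gone, buffering probably fails and P approaches zero again. The gap thus peaks at partial knockdown, and standard induction with 1 mM IPTG can leave you dividing by noise.

The model cannot locate that peak, and dose evidence is sparse. Pilot 0.1, 0.25 and 1 mM in the cultures, initially with matching plates. Seek a wild-type lifespan about 15–20% below that on equally induced empty vector. Confirm by log-rank test that the mutant dies sooner there, check that baselines and knockdown are similar across strains, and then rank the tissues.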